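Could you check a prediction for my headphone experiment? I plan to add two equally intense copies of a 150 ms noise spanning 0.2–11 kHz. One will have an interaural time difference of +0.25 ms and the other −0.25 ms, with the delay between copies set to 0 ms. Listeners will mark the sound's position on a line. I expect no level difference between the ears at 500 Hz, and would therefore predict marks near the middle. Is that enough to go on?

Each ear's signal is the sum of two copies, and the spacing between them determines which frequencies reinforce or cancel. With a delay D and an interaural time difference of magnitude T, the gain at frequency f is 2|cos(πf(D+T))| at one ear and 2|cos(πf(D−T))| at the other.

When one copy trails by about 0.5–8 ms, those gains differ, and the louder ear alternates across frequency. A single band can then point toward the lagging side while listeners mostly report the leading side. Such a stimulus calls for examining the whole spectrum.

Your delay is zero, however. Each ear receives one copy immediately and the other 0.25 ms later, so the two waveforms are identical. Both gains become 2|cos(πfT)|, and every band has the same level at the two ears.

Filter both channels around 500 Hz, take their root-mean-square amplitudes, and calculate 20 log10(right/left), which will be 0 dB. Use that band as you intended and predict a centered image.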